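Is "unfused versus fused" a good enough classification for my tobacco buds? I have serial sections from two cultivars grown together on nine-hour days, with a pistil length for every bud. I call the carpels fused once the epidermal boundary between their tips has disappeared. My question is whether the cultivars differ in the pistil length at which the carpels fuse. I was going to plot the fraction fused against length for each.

Your classification suits that question. Unfused carpels become misleading when they stand in for another organ's development. For example, they persist well after the anther's inner tapetum appears, so they cannot identify anthers that lack it. Your outcome is carpel fusion itself, and you have observed it directly in sections.

Make the plot you planned. Fit fusion against pistil length and cultivar by logistic regression, allowing for buds from the same plant, and report the difference in the length at which half are fused, with its confidence interval.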